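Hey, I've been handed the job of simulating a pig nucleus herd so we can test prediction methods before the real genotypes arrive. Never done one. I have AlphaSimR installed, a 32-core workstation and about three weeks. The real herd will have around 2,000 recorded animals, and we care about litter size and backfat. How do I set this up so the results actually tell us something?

Build a simple herd that resembles yours, and judge methods on how well they predict true breeding values in the next generation.

Generate founders with runMacs2, using 18 chromosomes of about 1.2 Morgans, a recent effective size near 100 and your planned chip density, probably 50K. Keep QTL off the chip. Start with heritabilities of 0.10 for litter size and 0.40 for backfat, with a genetic correlation near zero. Use your real herd's mating numbers, or about 25 boars and 400 sows, and run five to ten generations of selection first.

Train on 2,000 animals from the latest generations and predict their offspring. Mask litter size for males and unfarrowed gilts, since forgetting this badly inflates accuracy. Add a common litter effect for backfat and batch effects for both traits.

Compare pedigree BLUP, GBLUP, BayesC and a random forest or other machine learning candidate, tuned on a separate replicate, under roughly 50, 500 and 5,000 QTL, because architecture often decides the winner. At 50 additive QTL a forest may beat GBLUP by concentrating on the largest loci, particularly with your herd size and low heritability. Expect that lead to vanish with more QTL, the more realistic case for litter size. Add single-step GBLUP if only some pigs will be genotyped, and dominance if you'll be allocating matings. Run 20 to 30 replicates, giving all methods identical data, and report paired accuracy differences and regression slopes for each scenario.

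Spend week one getting a single replicate right, week two running, and week three on analysis. Founder simulation is slow, so save those populations, and run one single-threaded replicate per core as memory allows.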